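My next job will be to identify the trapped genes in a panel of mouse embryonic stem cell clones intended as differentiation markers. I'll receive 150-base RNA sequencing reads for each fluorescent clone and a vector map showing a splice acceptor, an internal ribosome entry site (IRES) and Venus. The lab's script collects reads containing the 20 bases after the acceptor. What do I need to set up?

There is an IRES between the script's search sequence and Venus. In traps built this way, splicing can land on a cryptic acceptor near the reporter and discard the IRES, with fluorescence still present. I don't know whether these mouse cells do that, and the script would never show me, since such transcripts lack its target. I'll search both orientations for the start of the Venus coding sequence, after confirming that it has no mouse genomic match, and see what lies upstream. Keeping the old search alongside, I'll assign genes from whichever junctions the reads contain.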